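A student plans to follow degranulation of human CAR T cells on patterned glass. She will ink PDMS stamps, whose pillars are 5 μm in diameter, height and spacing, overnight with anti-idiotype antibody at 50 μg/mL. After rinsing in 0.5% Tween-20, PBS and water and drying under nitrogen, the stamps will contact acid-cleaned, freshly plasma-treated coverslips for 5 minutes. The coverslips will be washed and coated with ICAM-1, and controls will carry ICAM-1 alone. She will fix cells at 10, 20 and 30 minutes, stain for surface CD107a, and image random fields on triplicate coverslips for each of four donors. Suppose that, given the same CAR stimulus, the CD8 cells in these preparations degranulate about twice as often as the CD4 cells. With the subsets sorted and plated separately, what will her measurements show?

She should find that roughly twice as large a fraction of CD8 cells as CD4 cells is CD107a-positive on the patterned coverslips, while both subsets stay near background on ICAM-1 alone. The positive fractions will probably rise between 10 and 30 minutes, and the ratio will be easiest to measure once both are clearly above background. Donors may differ in overall response, so she should compare subsets within each donor.

The printed anti-idiotype antibody clusters the CAR, ICAM-1 supports adhesion, and granule fusion exposes CD107a at the surface. The spots repeat every 10 μm, about the width of a spreading T cell, so most attached cells will meet one.

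Stamping may leave more antibody on some spots than others, but this would distort the comparison only if one subset consistently received the better spots. Both land on identically prepared surfaces, and random fields across twelve coverslips per condition sample many spots and separate prints. Uneven transfer will therefore add some scatter while leaving the roughly twofold CD8 advantage visible.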